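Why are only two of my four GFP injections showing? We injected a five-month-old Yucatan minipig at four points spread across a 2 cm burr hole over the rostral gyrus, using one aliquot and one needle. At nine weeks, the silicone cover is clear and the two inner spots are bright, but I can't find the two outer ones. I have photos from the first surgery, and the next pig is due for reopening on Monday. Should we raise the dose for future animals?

Look under the lateral rim before changing the dose. Two bright spots show that the aliquot worked, and losing just the outer pair fits skull growth. In pigs this young, the bone remodels and the brain tilts relative to it, so nine weeks is enough for lateral cortex to be covered. Searching only the existing hole will miss it.

On Monday, bring that pig's original photos and match the vessel branches. Image the medial spots first. Then follow the vessels belonging to each missing spot. If they run under the edge, extend the craniotomy laterally, resecure the silicone and check for GFP. Suspect failed delivery or expression only if the correct patch is exposed and still dark. For now, mark the first pig's outer sites as unassessed.

In future animals, line up the injections front to back in the medial half, away from the sagittal sinus and its veins, with space for your objective. This advice rests on limited observations with no established offset, so record distances to the rim at both surgeries to work out your own.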